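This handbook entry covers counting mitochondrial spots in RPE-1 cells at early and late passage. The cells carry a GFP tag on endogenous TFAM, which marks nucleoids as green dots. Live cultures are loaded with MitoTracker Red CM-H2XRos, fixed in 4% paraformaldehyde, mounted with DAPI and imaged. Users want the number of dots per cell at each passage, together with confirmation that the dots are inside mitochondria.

1. Identify what produces the spots. When they come from a proximity ligation assay, preloading this dye can lower their number, and counting belongs on separate, dye-free coverslips. These dots are direct GFP fluorescence, with no ligation or amplification involved, so use the same stained coverslips for count and location.
2. Acquire stacks through whole cells with fixed settings, so that dots at every depth are recorded comparably.
3. Choose one green threshold using untagged cells stained in the same way. These reveal autofluorescence and any signal leaking from the red dye.
4. Count dots in maximum projections and divide by nuclei. Apply the same size limits to both passages, so that the definition of a dot stays constant.
5. Check overlap with mitochondria in single optical planes, because projections can superimpose objects at different depths.
6. Measure mitochondrial content per cell, since a larger network may simply hold more nucleoids. Use immunofluorescence for this if membrane potential differs between passages.
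7. Summarize by independent culture, because cells sharing a coverslip are not independent replicates.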